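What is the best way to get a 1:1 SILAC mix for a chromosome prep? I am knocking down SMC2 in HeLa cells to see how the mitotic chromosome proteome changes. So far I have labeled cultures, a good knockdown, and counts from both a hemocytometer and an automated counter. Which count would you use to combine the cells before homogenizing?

Set the mix by DNA mass after isolating the two sets of chromosomes separately. Measure each preparation with PicoGreen before adding SDS, combine equal masses, and only then divide each knockdown/control ratio by that of histone H4, which should already be near one.

Neither count predicts how many chromosomes survive. Without condensin they appear fragile, and you may recover only half as many, even from a shared homogenate. H4 correction alone may then inflate co-purifying background. The evidence for fragility is indirect, so check DNA recovered per mitotic cell in your line.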